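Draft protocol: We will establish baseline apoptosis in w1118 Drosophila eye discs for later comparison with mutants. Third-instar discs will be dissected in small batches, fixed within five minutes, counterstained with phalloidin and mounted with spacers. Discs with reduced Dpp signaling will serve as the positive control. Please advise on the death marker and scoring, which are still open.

Comments: Death caused by dissection is unlikely to matter with such prompt fixation. The weaker link is using an extreme condition to certify measurements of a resting one, since even a poorly sensitive method can pass an easy test. Anti-cleaved Caspase-3 could label your Dpp discs yet miss normal death, setting the baseline too low and hiding mutants that reduce it. Anti-cleaved Dcp-1 can show a band ahead of the furrow that Caspase-3 misses, but findings conflict across labs, so test it locally.

1. Stain separate sibling sets for Caspase-3 and Dcp-1, starting the latter at 1:200.
2. Collect confocal stacks at fixed settings, and outline the eye field anterior to the furrow on maximum projections.
3. Divide positive pixels by all pixels in that region, using one threshold.
4. If there is signal, knock down *reaper*, *hid* and *grim* with *optix*-GAL4, which should nearly abolish it.
5. If both stains are nearly blank, record little detected apoptosis, without concluding that none occurs.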